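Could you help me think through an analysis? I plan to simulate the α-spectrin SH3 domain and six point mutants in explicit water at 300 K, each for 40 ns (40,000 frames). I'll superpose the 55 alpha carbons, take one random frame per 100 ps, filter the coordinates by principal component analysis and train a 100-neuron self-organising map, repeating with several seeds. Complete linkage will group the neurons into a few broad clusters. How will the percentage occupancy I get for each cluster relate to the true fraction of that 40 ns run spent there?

Each 40 ns run contains 400 windows of 100 ps, so the analysis keeps 400 of its 40,000 frames. The question is whether discarding 99% of them distorts the occupancies. Because one frame is drawn at random from each window, every frame has the same chance of selection. For a given cluster definition, the chance of drawing a member equals the fraction of that window spent in the cluster. This is stratified sampling, and it is unbiased even when individual visits last less than 100 ps.

The sampling error is also small. For a true fraction p, the standard error is at most the square root of p(1 − p)/400, which is 2.5 percentage points at 50% occupancy and 1.5 points at 10%. When states persist for longer than a window, the error is smaller still, since only windows containing transitions contribute uncertainty. A state occupying 0.25% of the run would supply about one frame and could be missed, but that would barely affect a few broad clusters.

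A separate concern is that map seeds and complete linkage can shift cluster boundaries. That changes which conformations a cluster contains, and the planned repeats will show by how much. It does not make the sampled frames unrepresentative of any given partition, provided occupancy is counted from frames assigned to the neurons.

Each cluster's percentage should therefore closely match the true fraction of that run spent there, typically within one to three percentage points, and within about five at 95% confidence in the least favourable case. Assigning all 40,000 frames to the trained map through the same projection would give the exact fraction if needed. These percentages describe the simulated 40 ns, which need not represent equilibrium populations.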